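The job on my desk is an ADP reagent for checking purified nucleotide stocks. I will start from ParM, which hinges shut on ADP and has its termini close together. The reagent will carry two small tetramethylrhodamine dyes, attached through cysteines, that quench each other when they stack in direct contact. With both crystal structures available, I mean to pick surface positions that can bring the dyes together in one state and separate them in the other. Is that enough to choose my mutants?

Yes, it is. I would be wary of choosing by movement alone for energy transfer between whole fluorescent proteins, where orientation also matters and ParM's adjacent termini make a working sensor. My signal comes from small dyes touching and parting, however, and choosing sites by structural change works for ParM quenching sensors. Terminal fluorescent protein fusions have no role in this reagent. I will select a few exposed pairs clear of the binding pocket, make the cysteine mutants, label them, and keep the one that responds best in the usual ADP titration.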